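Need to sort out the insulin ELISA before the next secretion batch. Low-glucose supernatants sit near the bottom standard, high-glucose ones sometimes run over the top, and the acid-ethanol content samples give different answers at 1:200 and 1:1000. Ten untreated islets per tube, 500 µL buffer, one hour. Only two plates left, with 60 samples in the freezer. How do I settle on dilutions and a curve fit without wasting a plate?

Spend three strips on a pilot, with one standard curve and two samples of each type. Run low glucose neat, high glucose at 1:5 and 1:20, and content at 1:500, 1:1000, 1:2000 and 1:4000, all in kit diluent.

Your 1:200 is probably saturating or suffering acid-ethanol interference. Choose mid-curve dilutions whose corrected values agree within 20% of a neighbouring dilution.

Unless the kit specifies otherwise, use a four-parameter logistic fit, weighted 1/y², with standards back-calculating within 20%. Don't extrapolate. If low glucose stays borderline, use the kit's larger sample volume option if available, and 250 µL buffer next batch.

The remaining 168 wells cover 60 duplicates, two duplicate curves and a shared control, leaving about 12 for repeats. Keep each tube's matched samples on one plate.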